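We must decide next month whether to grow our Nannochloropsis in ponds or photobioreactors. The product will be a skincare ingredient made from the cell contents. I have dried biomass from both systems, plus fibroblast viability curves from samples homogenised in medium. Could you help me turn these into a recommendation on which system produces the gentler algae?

Hold the recommendation until you have compared washed biomass. The systems may leave different amounts of growth medium on the powder, which could create even a hundredfold toxicity gap between otherwise similar algae.

Give both powders two gentle rounds of suspension in isotonic medium (10% w/v) and low-speed pelleting. Then resuspend, homogenise and retest beside your original preparations. Assay the removed liquid for toxicity, protein and pigment too, since what washes away could include algal compounds. If the gap closes without substantial leakage, choose on cost and include washing in production.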